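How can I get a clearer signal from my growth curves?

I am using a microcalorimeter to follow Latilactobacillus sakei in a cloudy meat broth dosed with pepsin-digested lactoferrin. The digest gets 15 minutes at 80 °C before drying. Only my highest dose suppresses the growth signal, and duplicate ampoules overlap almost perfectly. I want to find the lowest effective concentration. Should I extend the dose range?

Most people would add higher doses and more ampoules, but that only measures the heated material more precisely. Your 80 °C step may have removed most of the activity before the instrument saw it. Lactoferricin is heat-stable, yet a crude digest may rely on larger fragments or combinations of peptides that are not.

Divide your next digest in two. Treat one portion as usual, and inactivate the pepsin in the other by adding 1 M NaOH dropwise, with stirring, to a steady pH of 8.0. Equalise pH and salt, then freeze-dry without fractionating. Run twofold dilutions of both, expressed as starting protein, alongside undigested lactoferrin and an enzyme blank with matching salt.

Choose one endpoint, such as halving the control's cumulative signal at a fixed time during growth. Divide the heated portion's lowest effective concentration by the unheated portion's. Getting four or more from independent digests points to heat damage, whereas two could be noise.

The penalty can be about twentyfold, but that estimate has little backing and may not transfer to your broth, so measure your own.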